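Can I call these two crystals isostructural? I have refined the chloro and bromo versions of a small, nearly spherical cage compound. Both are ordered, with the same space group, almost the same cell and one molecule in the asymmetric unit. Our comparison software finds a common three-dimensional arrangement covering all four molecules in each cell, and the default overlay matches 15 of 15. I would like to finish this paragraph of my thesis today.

A hasty claim can mistake part of a crystal for the whole, but yours is sound. The mistake arises with very long or flat molecules, for which Mercury's default 15-molecule cluster may sit entirely inside one double layer. Everything then overlays even if the next double layer is placed differently, so such compounds need a cluster of 20 to 30. XPac can also mislead when its 3-D construct takes in only alternate molecules.

Your molecules are nearly spherical. Their nearest neighbours surround them on all sides, so the default cluster already samples the packing in every direction. Your common arrangement also accounts for the full contents of both cells, leaving no intervening molecules that could differ. There is no reason to hold up the paragraph for a larger overlay.

Go ahead and call the crystals isostructural. Say that the shared 3-D construct includes all molecules and that 15 of 15 overlay. Add the dissimilarity index and root-mean-square deviation from your output, along with the atoms and tolerances you used.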